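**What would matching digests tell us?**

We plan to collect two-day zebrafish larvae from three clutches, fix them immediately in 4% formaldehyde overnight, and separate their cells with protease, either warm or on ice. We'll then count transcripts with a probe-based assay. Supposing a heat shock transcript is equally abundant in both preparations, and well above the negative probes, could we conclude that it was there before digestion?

**Best answer**

Agreement between two processed samples is often weak evidence, because cells may react to both procedures alike. Live larval cells make heat shock RNA even during digestion on ice, and add a cold response of their own. Identifying that RNA takes 4-thiouridine in the digest and an intact labeled control.

But making RNA requires working cells, and yours will have spent a night in formaldehyde before meeting the protease. They are dead and cross-linked, and cannot transcribe at either temperature.

So yes, the transcript would predate digestion. Analyze the counts normally, and report it as present in the larvae at fixation.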